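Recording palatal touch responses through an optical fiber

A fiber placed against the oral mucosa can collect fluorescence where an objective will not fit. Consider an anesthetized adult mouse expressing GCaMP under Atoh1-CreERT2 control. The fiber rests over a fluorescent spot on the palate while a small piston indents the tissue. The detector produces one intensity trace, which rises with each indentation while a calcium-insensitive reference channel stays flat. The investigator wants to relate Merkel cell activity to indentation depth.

The reference channel argues against movement, but it cannot identify the responding cells. In adult oral epithelium, Atoh1-CreERT2 may label mainly non-Merkel cells that are themselves activated by compression. A fiber sums their light with that of any Merkel cells.

Attribution therefore begins with histology. Stain a whole mount of the recorded region for GFP and keratin 8, and calculate specificity as double-positive area divided by total GFP-positive area. Finding that many Merkel cells are labeled is insufficient, because they may still form a small share of the label. Mislabeling has been characterized under few conditions, so each cross needs its own test. If specificity is low, report the trace as a response of labeled epithelium.

VGLUT3-Cre is the better starting driver and requires the same validation. Because it also labels some sensory neurons, a pooled signal remains ambiguous. Confirm responses by microscopy in peeled epithelium, calculating background-subtracted (F − F0)/F0, where F0 is resting fluorescence, for individual cell bodies 9–12 µm wide. In gingiva, restrict this analysis to clustered cells.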